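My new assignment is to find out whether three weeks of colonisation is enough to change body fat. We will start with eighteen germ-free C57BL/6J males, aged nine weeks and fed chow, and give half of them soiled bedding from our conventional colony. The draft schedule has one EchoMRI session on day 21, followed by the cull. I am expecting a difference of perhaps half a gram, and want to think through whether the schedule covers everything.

Half a gram is too fine a difference to entrust to this scan. My controls will still have huge caeca, and a germ-free animal's fat reading can lose a twentieth, a half or anything between once it is dead and the caecum is out. Gut contents probably account for that, though the killing and cutting may matter too. I could miss a real gain in the colonised mice.

A repeat scan after caecum removal is tempting, but conventional mice show a rise under that treatment, so I can't count on it to level the groups.

Day 21 therefore needs a balance and two pairs of hands. Since I know the cages, I'll take the body weights and remove and weigh the full caeca. A labmate who sees neither labels nor caeca will isolate and weigh the interscapular brown, inguinal white and visceral white fat, working to agreed boundaries.

I'll analyse each depot in grams, trying a regression on group and caecum-free body weight if the groups differ in size. This won't give total fat, but it will give a usable adiposity index. I'm adding the dissection to the schedule as our main endpoint.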